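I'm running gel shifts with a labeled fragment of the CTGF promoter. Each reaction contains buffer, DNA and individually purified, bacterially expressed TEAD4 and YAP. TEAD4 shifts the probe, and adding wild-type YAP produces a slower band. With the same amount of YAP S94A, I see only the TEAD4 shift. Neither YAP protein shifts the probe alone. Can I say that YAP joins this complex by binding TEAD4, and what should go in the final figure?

The standard approach is to read a loss with S94A as a loss of TEAD binding, and its weakness is that the same YAP surface can serve other partners. In cells or extracts, the mutation can also weaken association with SRF, so assigning a cellular response to TEAD calls for depleting TEAD with wild-type YAP present. Your tubes contain only two proteins, however. There is no other partner for the mutant to lose, and your interpretation is sound.

For the figure, hold the probe and TEAD4 constant and titrate both YAP proteins across the same concentrations. Include lanes with probe alone, TEAD4 without YAP, and each YAP without TEAD4. Show a stained protein gel to document comparable purity and integrity. In independent repeats, divide the signal in the slower band by the total probe signal in that lane, and plot this fraction against YAP concentration.

You can then state that YAP is recruited to this DNA in vitro through TEAD4, in a manner that depends on serine 94. That claim needs no knockdown experiment.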